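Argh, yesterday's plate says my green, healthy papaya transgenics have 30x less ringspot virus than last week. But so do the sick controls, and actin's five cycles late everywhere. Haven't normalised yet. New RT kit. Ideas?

It's almost certainly the new RT step. Five cycles is about 32-fold, so normalising to actin should cancel your 30-fold drop and leave the transgenics where they were.

1. Check the kit's protocol for priming, RNA input, temperature and cDNA dilution, as some kits need primers added separately.
2. Run last week's cDNA beside yesterday's. If both are late, suspect the qPCR mix or threshold setting.
3. Include a 1:10 dilution of the new cDNA. A shift well under 3.3 cycles means inhibition, so dilute it.
4. Reverse transcribe a few of last week's RNAs with both kits. If only the new kit is late, switch back. If neither is, check yesterday's RNA for degradation.

Redo any samples near the detection limit, and use one kit for everything you'll compare.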